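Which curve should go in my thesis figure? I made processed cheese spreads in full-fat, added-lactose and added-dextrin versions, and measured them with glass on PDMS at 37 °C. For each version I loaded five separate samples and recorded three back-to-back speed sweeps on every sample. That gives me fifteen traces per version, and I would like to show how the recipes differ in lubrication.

Average only the five first sweeps for each recipe, and plot that curve with its standard deviation. These traces come closest to intact cheese. Once rubbed, a spread apparently leaves a fatty coating that cuts friction, more in some recipes than others, so combining all fifteen can shrink the differences you want to show.

Give sweeps two and three their own averages, and judge shear stability by how far the low-speed peak drops. The coating is inferred from curve shapes, but microscopy before and after a test can check for merged droplets.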